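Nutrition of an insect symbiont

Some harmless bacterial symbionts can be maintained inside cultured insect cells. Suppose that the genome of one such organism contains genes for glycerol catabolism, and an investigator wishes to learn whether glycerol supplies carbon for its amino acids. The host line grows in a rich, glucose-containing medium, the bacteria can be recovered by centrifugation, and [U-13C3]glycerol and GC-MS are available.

The customary design adds tracer to the growth medium, but it assumes that the host will pass the tracer on. In J774A.1 macrophages carrying Listeria, even 2.5 mM glucose can prevent glycerol from labelling either organism, with no sign of ill health. The remedy there is to grow cells with glucose, then substitute glucose-free medium containing 20 mM labelled glycerol for only about six hours from infection.

Evidence for this effect is confined to one cell line, so the insect system requires a pilot. Grow the cultures normally, wash them, and supply tracer with and without glucose. Keep the exposure short, monitor host survival and symbiont numbers, and remember that slow growers make little protein in six hours. Analyse each partner's amino acids separately and correct for natural abundance.

Absence of label from both partners leaves the question open. Label appearing only without glucose indicates interference, and symbiont enrichment clearly above that of the host favours direct consumption. Such values do not measure glycerol's contribution in normally fed cultures.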